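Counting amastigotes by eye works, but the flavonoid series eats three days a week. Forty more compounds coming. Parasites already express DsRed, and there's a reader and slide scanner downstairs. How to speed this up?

I'd use the plate reader to rank compounds by DsRed fluorescence, then confirm the best on the slide scanner with automated counting. Send flavonol aglycones straight to the scanner. At tens of micromolar in macrophages, they can add red background, probably their own fluorescence, that mimics surviving parasites and may persist despite washing and blank subtraction.

1. Seed about 50,000 macrophages per well in black, clear-bottom 96-well plates. Infect as usual and wash thoroughly, since free parasites also fluoresce.
2. Run a pilot with uninfected, vehicle and reference drug wells, plus a few flavonoids you've already counted. Replace the medium with PBS and read from the bottom at about 550 nm excitation and 590 nm emission, at several points per well. Look for Z' above 0.5 and IC50s within about threefold of your counts.
3. Test the remaining compounds in duplicate at eight threefold dilutions from 50 µM, keeping DMSO at or below 0.5%. That is up to roughly ten plates per run.
4. Treat uninfected plates in parallel. Read them for compound fluorescence at every dose, since thresholds may vary with your reporter and filters. Exclude doses with raised background, and count amastigotes if the rest don't bracket 50% inhibition. Then add resazurin, because losing macrophages looks like killing parasites.
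5. For hits and interfering compounds, fix in 4% paraformaldehyde, stain with DAPI and scan. Use Giemsa slides for flavonol aglycones. QuPath or CellProfiler can give percentage infection and amastigotes per cell. Except for Giemsa, avoid methanol, which damages DsRed fluorescence.

If the reader signal is too weak, scan chamber slides at one or two doses instead, after checking that the scanner does fluorescence. DsRed can linger in dying parasites, so allow about 72 hours of treatment if untreated signal holds up.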